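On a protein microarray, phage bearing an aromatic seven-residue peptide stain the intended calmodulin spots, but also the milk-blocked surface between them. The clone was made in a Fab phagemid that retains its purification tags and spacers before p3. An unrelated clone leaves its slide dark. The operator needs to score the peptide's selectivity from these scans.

Each pixel reports adhesion of the whole fusion. Staining between spots could therefore reflect the peptide itself or its pairing with the long linker. The unrelated clone contains neither, so its dark slide cannot distinguish them. It follows that the linker must vary while the peptide stays fixed. Replace the tagged stretch with three alanines, then probe arrays with virion-matched dilutions of both constructs and their peptide-free counterparts. Darker surroundings with persistent spots support selectivity. Unchanged staining suggests surface or milk binding. This remedy is sparsely tested, so score only after comparing.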